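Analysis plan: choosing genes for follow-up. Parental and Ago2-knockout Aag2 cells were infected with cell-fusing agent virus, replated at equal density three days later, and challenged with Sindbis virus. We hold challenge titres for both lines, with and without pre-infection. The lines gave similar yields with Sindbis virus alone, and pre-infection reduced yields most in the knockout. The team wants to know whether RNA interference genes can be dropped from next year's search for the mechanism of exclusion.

Ordinarily, suppression that survives a knockout would eliminate that gene. However, without Ago2 the first virus may severely injure cells, lowering yields and concealing any loss of normal exclusion. Equal plating misses later injury, and Sindbis-only controls never encounter its cause.

We will therefore give each line the first virus alone, inspect it through harvest day, and calculate MTT viability as 100 × infected signal / that line's mock signal. Unless both lines remain comparably healthy, Ago2 will be classed as unresolved, and RNA interference genes will stay on the shortlist.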